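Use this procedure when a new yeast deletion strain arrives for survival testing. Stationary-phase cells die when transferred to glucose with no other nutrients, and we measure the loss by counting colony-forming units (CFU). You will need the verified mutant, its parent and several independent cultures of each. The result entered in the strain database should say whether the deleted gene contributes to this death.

1. Standardize the cells. Wash 48-hour cultures and resuspend them at OD600 1.3, keeping 2% sorbitol in every tube for osmotic support. Avoid exponential cultures, which die rapidly with necrotic features and may respond differently.

2. Map the parent's response to 0, 2, 4, 6, 8, 10, 20 and 110 mM glucose over 72 hours at 37°C. Expect killing to level off around 10 mM. That expectation comes from a single background, so each new background or density needs its own curve.

3. Adopt the smallest dose on the plateau. This choice matters most. A deletion can improve survival nearly a thousandfold there, yet appear useless in the customary 2% (110 mM). Excess sugar may bypass individual death pathways, although that is unproven. Make sure the plateau lies above your detection limit, since empty plates also give a flat curve.

4. Incubate both strains at the adopted dose, at 110 mM and without glucose. The high dose shows whether protection withstands a harsher challenge, and the sugar-free tubes reveal unrelated survival defects. A strong positive control cannot replace the low dose, because some deletions protect at both. Shortening the high-dose incubation is not known to help either.

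5. Compute S = final CFU / initial CFU, then log10(S_mutant / S_parent) for each dose. Compare these protection values directly, with confidence intervals, because a nonsignificant result can conceal a modest effect.

6. Test the low-dose supernatant for remaining glucose. A strain that exhausts the sugar could survive simply because its exposure ended.

7. Stain protected strains for reactive oxygen and with propidium iodide after one hour. This gives evidence that does not depend on colony growth.

8. Record the concentration with every conclusion. Enter low-dose-only rescue as "dose-dependent protection." Enter a negative obtained solely at 2% as "no protection detected at 2% glucose," and leave the gene's role open until it is retested.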